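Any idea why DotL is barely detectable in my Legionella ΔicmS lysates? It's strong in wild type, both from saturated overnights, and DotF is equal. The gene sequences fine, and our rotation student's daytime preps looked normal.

Your overnights are the likely reason. Without IcmS, DotL is degraded by the ClpAP protease as cultures go into stationary phase, while wild type keeps it. That fits the intact gene, the unchanged DotF and the normal daytime preps, which were probably still growing.

To check, dilute both strains to an OD600 of about 0.1 in AYE and sample at mid-exponential phase, late exponential phase, early stationary phase and your usual saturated endpoint. Staggering the inoculations lets you collect everything in one day. Load equal OD units and blot for DotL and DotF, including one of the student's lysates if any remains. I'd expect DotL to start near normal and fall only in the mutant. Restoring icmS should prevent that drop.

If DotL is low even in your young cultures, suspect sample handling, since DotL may also be lost after lysis. Split one culture with the student, compare protocols, and put one pellet straight into SDS sample buffer. If the protocols agree, compare your freezer stocks and restreak from theirs.

For future experiments, harvest at a defined OD and time before the drop. This matters especially for translocation assays, where a stationary-phase mutant can have a general secretion defect on top of its adaptor defect. With an inducible reporter, induce both strains in early exponential phase for about 2.5 hours and harvest in late exponential phase. Dot/Icm already works by then, so don't wait for peak motility.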